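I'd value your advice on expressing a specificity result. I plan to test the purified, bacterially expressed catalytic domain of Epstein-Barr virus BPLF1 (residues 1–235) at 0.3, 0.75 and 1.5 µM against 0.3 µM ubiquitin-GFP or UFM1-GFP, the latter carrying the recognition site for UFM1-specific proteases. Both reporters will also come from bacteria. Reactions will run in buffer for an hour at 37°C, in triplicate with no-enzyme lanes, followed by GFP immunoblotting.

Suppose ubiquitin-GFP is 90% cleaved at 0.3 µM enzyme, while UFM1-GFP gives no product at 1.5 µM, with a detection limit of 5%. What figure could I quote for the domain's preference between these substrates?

Let's turn the endpoints into rates, because dividing 90% by 5% ignores both substrate depletion and the different enzyme concentrations. With enzyme at or above substrate, we can approximate cleavage as exponential. For ubiquitin-GFP, −ln(0.10) gives 2.3 per hour at 0.3 µM enzyme, or about 7.7 per µM per hour. For UFM1-GFP, −ln(0.95) gives less than 0.051 per hour at 1.5 µM, or less than 0.034 per µM per hour. The ratio exceeds about 220.

Does enzyme concentration really divide out? Our fivefold credit assumes that UFM1 cleavage would rise in proportion to enzyme. If it were already saturated at 0.3 µM, the demonstrated rate difference would be only about 45-fold, but that needs very tight binding to a noncognate substrate, which is unlikely. On the ubiquitin side, saturation or an early finish with an uncleavable remainder would make us underestimate efficiency, leaving our bound conservative.

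We should also ask whether the reporters differ in anything besides the modifier. A misfolded UFM1 or an obstructed junction would look like specificity. However, the two share their GFP tag, bacterial source and detection method, UFM1 is a small domain that folds readily in bacteria, and the processing site is present. Most of the preparation would have to be defective to overturn a preference this large. Cleavage by active UFSP2 would be a simple confirmation.

We can therefore quote an apparent preference of at least roughly 200-fold for ubiquitin-GFP over UFM1-GFP, estimated from one-hour endpoints assuming first-order cleavage proportional to enzyme concentration. We should give the 5% detection limit alongside it and present it as a lower bound for this domain on these fusions, since its activity on UFM1-GFP could be zero.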